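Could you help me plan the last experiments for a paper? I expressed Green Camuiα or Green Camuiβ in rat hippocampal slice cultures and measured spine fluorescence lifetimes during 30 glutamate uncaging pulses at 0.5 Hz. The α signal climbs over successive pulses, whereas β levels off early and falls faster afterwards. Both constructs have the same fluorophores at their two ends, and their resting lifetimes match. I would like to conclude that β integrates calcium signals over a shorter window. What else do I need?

You chiefly need to know whether your β sensor assembles. Tagging both ends preserves α holoenzymes but appears to leave much of β in smaller species. Sustained activity requires phosphorylation between adjacent subunits, so this could produce both your early plateau and your fast decay. Matching resting lifetimes do not exclude it.

Start with fluorescence-detection size-exclusion chromatography. Transfect separate HEK293 dishes with each sensor and with singly GFP-tagged α and β references. After two days, sonicate in buffered saline, ultracentrifuge, and load the supernatants onto Superose 6. Excite at 475 nm and detect at 507 nm. Compare the peak area near each reference with the area eluting later. Substantial late material indicates poor assembly, provided a denaturing gel shows intact protein.

Next, examine the lysates by two-photon fluorescence correlation spectroscopy alongside a truncated monomer. Measure the lateral and axial focal radii, w and z, with beads. Obtain the diffusion time T from G(t) = G(0)/[(1 + t/T)√(1 + (w/z)²t/T)] and calculate D = w²/(8T). Your controls set the standard, although about 10 µm²/s is typical of holoenzymes and 60 µm²/s of monomers. A single D can hide mixed populations. Coexpress increasing amounts of untagged β to see whether the sensor joins larger complexes.

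Then image mutants in spines. A sensor unable to bind calmodulin should stay silent. Removing the autophosphorylation site should accelerate decay, by roughly tenfold for α. If β already resembles its own autophosphorylation mutant, it may lack sustained activity.

If sizing is abnormal, try new linkers, relocated tags or untagged subunits, then repeat the column and the uncaging. A gap that closes as assembly recovers suggests an artefact. One that persists may be biological, although amplitudes still require calibration.

The evidence for the β defect comes from cell-line lysate, and endogenous subunits could soften it in your slices. For now, write that the sensors differ and that assembly may contribute.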